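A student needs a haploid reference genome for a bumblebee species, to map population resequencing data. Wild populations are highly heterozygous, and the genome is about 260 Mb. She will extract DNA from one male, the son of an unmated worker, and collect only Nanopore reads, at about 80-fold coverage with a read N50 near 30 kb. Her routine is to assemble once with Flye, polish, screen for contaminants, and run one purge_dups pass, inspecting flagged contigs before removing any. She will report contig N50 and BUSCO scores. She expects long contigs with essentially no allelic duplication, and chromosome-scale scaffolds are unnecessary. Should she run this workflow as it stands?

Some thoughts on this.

The high heterozygosity of wild populations would ordinarily make me worry about two alleles assembling as separate contigs. It only matters, though, if both are in the sequenced animal. Bumblebees can produce diploid males when a fertilized egg is homozygous at the sex locus, so being male is not quite proof of haploidy. Being the son of an unmated worker closes that gap, because he developed from an unfertilized egg. Some of his tissues may have replicated their genomes, but those copies carry the same haplotype.

Anything that looks like allelic duplication is therefore more likely to be a real paralog, a repeat or an assembly artifact. The risk with purge_dups is that it flags true sequence, particularly when it sets thresholds from a single coverage peak. Losing such sequence might barely affect BUSCO while causing resequencing reads to pile onto the remaining copy. Her inspection before removal addresses this, and she should expect to remove little or nothing.

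Could good summary numbers conceal a poor reference? Gut microbes and parasites can assemble into long, convincing contigs, but she already screens for contaminants. Nanopore consensus can retain small homopolymer errors, yet polishing at 80-fold coverage should make these a minor issue for read mapping. Long satellite arrays may collapse or break contigs, but they are poor targets for population variant calling anyway, and she does not need whole chromosomes.

That leaves the amount of data. About 21 Gb is a realistic yield to aim for from one bumblebee, and reads with an N50 near 30 kb should span most interspersed repeats in a 260 Mb genome.

She should run the workflow as it stands. I am confident in the expectation of essentially no allelic duplication, and think contigs on the megabase scale are very likely.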